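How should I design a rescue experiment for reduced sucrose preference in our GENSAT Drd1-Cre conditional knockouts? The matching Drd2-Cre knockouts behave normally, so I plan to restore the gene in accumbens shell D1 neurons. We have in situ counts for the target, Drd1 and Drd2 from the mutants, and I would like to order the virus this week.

Establish which cells need rescuing first. That driver can eliminate the mRNA from most shell D2 neurons too, although evidence across alleles is lacking. Stain Cre-negative and germline-null tissue alongside your mutants, since about a fifth of null cells can score positive. Set thresholds on those references, count blind, and convert each cell type's positive fraction to retention: (conditional − null) / (Cre-negative − null). If D2 retention is also low, the behavior could require combined loss, which your normal Drd2-Cre mice do not exclude. Test an adult D1-restricted deletion, validated identically, before committing to the rescue.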